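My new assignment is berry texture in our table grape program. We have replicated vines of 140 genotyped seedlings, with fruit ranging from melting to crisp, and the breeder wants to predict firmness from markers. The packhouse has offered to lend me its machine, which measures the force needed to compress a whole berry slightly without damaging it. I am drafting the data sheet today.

I should add separate nine-point hand scores for skin strength and flesh firmness, taken by jointly trained assessors after the machine reading. In strawberry, such scores can capture far more genetic signal than compression, possibly because compression mixes the tissues with size and turgor. That evidence is slim and may not transfer to grapes, so I must check it on these vines. After adjusting for date and assessor, I will compare heritability and prediction of held-out seedlings. I will drop the scores only if the machine does at least as well on both.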